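**Handout: Interpreting an extreme result**

A treatment can harm the cells that an assay relies on, and the assay will report that harm as though it were the process under study.

Consider measuring how much added heme yeast can chemically reduce. The heme is washed off the cells with pyridine. At 40% pyridine, the reduced-heme signal keeps climbing, probably because injured cells leak reducing substances. The yeast are credited with too much activity, since the instrument cannot tell where a signal came from.

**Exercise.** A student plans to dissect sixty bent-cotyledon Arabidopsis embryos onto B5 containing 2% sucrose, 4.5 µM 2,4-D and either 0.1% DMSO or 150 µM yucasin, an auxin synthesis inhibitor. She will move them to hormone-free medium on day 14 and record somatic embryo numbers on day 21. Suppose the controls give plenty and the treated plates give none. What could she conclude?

**Solution.** Here too, one reading has two possible sources. Yucasin corresponds to the pyridine, the explants to the yeast, and the missing embryos to the inflated signal. If the explants die, she could report an absolute need for auxin synthesis where living tissue would show only a reduction. Thriving controls clear only the solvent and handling.

Her result would be inconclusive, because plating newly dissected embryos straight onto yucasin can kill every one. This rests on one laboratory's experience, with no known mechanism. Although the yeast need a gentler wash, what helps these explants is a later start.

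She should check whether they grew or were bleached and arrested. She should then repeat with one day on induction medium without yucasin, transfer all groups to solvent or to 50, 100 or 150 µM inhibitor, and interpret yield only where the explants remain alive.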